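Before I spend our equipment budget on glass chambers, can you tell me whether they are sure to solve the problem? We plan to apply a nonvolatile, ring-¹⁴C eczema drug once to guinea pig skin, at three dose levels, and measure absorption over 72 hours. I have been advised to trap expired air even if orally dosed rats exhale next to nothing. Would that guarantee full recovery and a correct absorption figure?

No. Traps capture CO₂ and volatile label that you would otherwise lose, but they do not guarantee a complete balance. They cannot recover material left on a cage wall, for instance. They also cannot tell breath from any label released by impurities or breakdown on the skin, which would overstate absorption if counted.

The advice is still right. With at least one nonvolatile, ring-labelled compound, mice exhale a few percent of an oral or intravenous dose as CO₂ while rats exhale almost none. Leaving that route out understates recovery and absorption. For your drug in guinea pigs, treat exhalation as unknown. Since the chambers are a major expense, begin with enough for a few animals.

1. Apply your lowest dose to the skin and protect the site with a steel mesh guard. An oral trial would not set a safe upper limit for dermal dosing.
2. Put each animal in its own suitably sized glass metabolism chamber.
3. Draw the air through two isopropanol traps for volatile organics, followed by two 1 N NaOH traps for CO₂. Stand all four in wet ice.
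4. Collect traps and urine at 4, 8, 12, 24, 48 and 72 hours, with a cage rinse each time. Take feces daily.
5. Count three aliquots from every trap by liquid scintillation.
6. At 72 hours, wash and excise the site, then take tissues and gut contents.
7. Add excreta, expired label and tissues to get the absorbed dose. State dose-site skin, unabsorbed dose and total recovery separately.

Judge the traps against the absorbed dose, because a small share of what you applied can be a large share of what got in. Budget for trapping throughout the main study, and drop it for the tested conditions only if those first animals give near-complete recovery with negligible trapped label.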